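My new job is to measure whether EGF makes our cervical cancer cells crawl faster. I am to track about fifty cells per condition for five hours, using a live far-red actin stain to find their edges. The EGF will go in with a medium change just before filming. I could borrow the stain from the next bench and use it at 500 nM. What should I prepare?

I need to read that tube's label. At 500 nM, SiR-actin slows migration in HeLa, the usual cervical line, so I would be testing EGF on hindered cells. Dilution is no escape, since even 100 nM causes blebs and actin aggregates, and verapamil hastens them. SiR-XActin largely avoids this, with no significant effect on HeLa migration. I will add it at 500 nM two hours beforehand, without verapamil or washing. Both the EGF medium and the control medium will also get 500 nM SiR-XActin, so the probe stays present throughout filming.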